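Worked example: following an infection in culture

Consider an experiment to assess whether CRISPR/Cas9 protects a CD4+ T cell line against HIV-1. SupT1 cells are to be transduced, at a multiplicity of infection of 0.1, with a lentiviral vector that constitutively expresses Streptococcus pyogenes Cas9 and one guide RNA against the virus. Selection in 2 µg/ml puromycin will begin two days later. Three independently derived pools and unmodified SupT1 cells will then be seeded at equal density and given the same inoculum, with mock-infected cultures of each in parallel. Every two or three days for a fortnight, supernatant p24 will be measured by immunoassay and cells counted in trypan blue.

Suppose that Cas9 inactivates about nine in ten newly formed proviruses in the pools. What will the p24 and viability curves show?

In unmodified SupT1 cells, each round of infection takes roughly two days and multiplies the number of infected cells. In the pools, only a tenth of new proviruses remain functional, and this disadvantage compounds with each round.

Could constant Cas9 expression alter growth enough to mimic protection? Any burden is usually modest, far too small to rival a tenfold loss per cycle, and each pool's mock-infected culture would reveal it.

Protection is incomplete, however. Infection still expands if each infected cell would otherwise infect more than ten others, and repair of Cas9 cuts can produce viable mutants that the single guide no longer recognises. The timing of any breakthrough depends on the inoculum and on how well the target tolerates mutation.

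The unmodified cultures will therefore show steeply rising p24, peaking in roughly one to two weeks as viability collapses. All three pools will show much lower, delayed p24, with viability staying near mock levels for longer and falling only if virus breaks through later.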